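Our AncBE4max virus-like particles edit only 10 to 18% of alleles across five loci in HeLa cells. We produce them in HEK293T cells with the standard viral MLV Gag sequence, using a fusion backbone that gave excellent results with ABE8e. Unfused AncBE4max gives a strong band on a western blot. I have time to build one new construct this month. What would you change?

Most people would add uracil glycosylase inhibitor or a faster deaminase, but neither addresses scarce cargo. Native Gag codons can limit the whole fusion. Your blot omits Gag, and ABE8e may be fast enough to tolerate underloading.

Spend your construct on humanizing the fusion's Gag codons, keeping the protein and helper unchanged. Produce it beside the original, measure editor per p30 by ELISA, and compare matched dose curves at each locus. Loading may about double, though evidence is limited and editing gains vary. If both improve, packaging was holding you back.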